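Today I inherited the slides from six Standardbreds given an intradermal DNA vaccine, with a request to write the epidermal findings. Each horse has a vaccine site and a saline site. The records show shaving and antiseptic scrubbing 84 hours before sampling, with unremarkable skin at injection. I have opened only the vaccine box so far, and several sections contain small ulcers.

I cannot pin these on the vaccine yet. Razor and scrub can leave horse skin ulcerated and inflamed under the microscope, and neither 84 hours nor a normal appearance guarantees healing. I should expect ulcers in the saline box too.

I will have both boxes mixed and coded, score the epidermis, and compare within each horse. Only damage exceeding saline counts as vaccine-related. If both are similarly ulcerated, I will write that preparation is the likely cause and may have masked a vaccine effect, leaving epidermal safety open.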